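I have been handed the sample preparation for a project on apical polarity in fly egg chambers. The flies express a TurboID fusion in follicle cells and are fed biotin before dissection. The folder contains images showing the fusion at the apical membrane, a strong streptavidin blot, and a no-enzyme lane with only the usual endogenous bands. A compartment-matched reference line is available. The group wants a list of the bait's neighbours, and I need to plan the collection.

My first thought is the basement membrane wrapped around these chambers. With HRP, and presumably APEX2, a standard reaction can put most of the label there, micrometres from an apical bait, probably because surplus radicals run out of nearby targets. In that case I would cut substrate or reaction time until the biotin image matched the bait.

But these flies carry TurboID. It is a ligase that uses ATP to activate biotin for reaction with lysines, and it makes no radicals. I therefore have no reason to add a dilution series aimed at matrix labelling, and cutting biotin could simply cost me yield.

I will keep the existing feeding schedule and collect independent replicates of the bait, reference and no-enzyme lines in parallel. I will do the routine streptavidin stain, then lyse, enrich on beads, wash stringently and submit the samples. The no-enzyme line will account for endogenous biotinylated proteins and bead binders, while the reference will account for general residents of the compartment. I will rank candidates by enrichment over both.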